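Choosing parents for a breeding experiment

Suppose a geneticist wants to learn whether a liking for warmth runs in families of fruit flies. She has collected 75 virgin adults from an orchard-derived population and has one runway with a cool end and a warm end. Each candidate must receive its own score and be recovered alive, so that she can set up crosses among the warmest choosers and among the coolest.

She should release each fly alone, wait three minutes, and record the temperature where it rests. Single flies settle quickly, so waiting twenty minutes or tracking them adds little. Speed matters because preference rises through the day, and a long queue would make late candidates look like warmth lovers. Allowing one minute for handling, a fixed two-hour window holds 120 ÷ (3 + 1) = 30 flies, so three afternoons suffice. Because the timing rests on limited evidence, she should first compare 3, 10 and 20 minutes in her own population.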